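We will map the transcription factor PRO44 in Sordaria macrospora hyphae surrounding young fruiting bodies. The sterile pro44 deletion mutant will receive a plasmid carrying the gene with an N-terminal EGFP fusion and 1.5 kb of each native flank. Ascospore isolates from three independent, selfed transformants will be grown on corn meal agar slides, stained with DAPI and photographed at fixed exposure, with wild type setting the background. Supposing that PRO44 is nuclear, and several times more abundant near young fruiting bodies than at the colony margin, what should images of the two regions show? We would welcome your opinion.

Imagine we finish with convincing pictures and the wrong location. What could have slipped past us? One candidate is the tag, since EGFP might disturb folding or nuclear import, and neither DAPI nor wild type tests that.

But look at how we get our isolates. The deletion mutant is sterile, so a selfed transformant makes ascospores only if the construct supplies working PRO44. A seriously misfolded or misdirected fusion would stop us before imaging. A subtle defect remains possible, but it is unlikely to erase a severalfold regional difference in three independent lines with native flanks. Rescue by a cleaved, untagged product is also unlikely, and free EGFP would give itself away by filling the cytoplasm. Since primary transformants can carry mixed nuclei, we simply choose isolates that are themselves fertile.

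Could the denser mycelium near fruiting bodies fake the difference? It adds nuclei and haze, so it could inflate whole-field brightness considerably. Measuring individual, focused nuclei against local background, with wild type from the matching region, should leave an error well below severalfold.

We should therefore see green spots coinciding with DAPI-stained nuclei, with little cytoplasmic signal, in hyphae around young fruiting bodies. At the same unsaturated exposure, margin nuclei should be several times dimmer after background subtraction, perhaps barely detectable, while still clear in DAPI. Wild type should show no matching green nuclei. The plan is sound as it stands.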